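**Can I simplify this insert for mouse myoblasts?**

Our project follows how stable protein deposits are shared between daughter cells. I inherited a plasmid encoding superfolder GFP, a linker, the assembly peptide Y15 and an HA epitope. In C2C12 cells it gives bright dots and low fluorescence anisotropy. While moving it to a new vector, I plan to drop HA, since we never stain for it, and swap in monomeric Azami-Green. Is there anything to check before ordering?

**Best answer**

Either edit could cost you the dots.

Deleting HA leaves Y15 at the extreme C-terminus, where it can assemble weakly. Retain HA, or reorder the insert as start, full-length Y15, short glycine linker, fluorescent protein, stop. Support for this rule is narrow, so compare both arrangements with the HA deletion at similar expression in your myoblasts.

The fluorophore matters because visible deposits seem to depend on the cargo sticking to itself. Superfolder GFP dimerizes weakly, which probably bridges fibrils. Monomeric Azami-Green can cluster yet look uniform, leaving you nothing to track through division. Keep superfolder GFP or choose tetrameric Azami-Green.

Image each version beside untagged protein and a control with a central proline in the tag. After subtracting untransfected-cell background from the parallel and perpendicular intensities, calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. If the dots vanish but r stays low, suspect unresolved clusters. If r returns to the untagged value, suspect lost assembly, and check by pelleting a lysate.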